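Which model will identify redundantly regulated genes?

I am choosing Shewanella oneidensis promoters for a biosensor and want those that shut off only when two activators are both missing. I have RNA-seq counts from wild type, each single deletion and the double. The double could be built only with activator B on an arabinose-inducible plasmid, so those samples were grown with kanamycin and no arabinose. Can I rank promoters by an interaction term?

Yes. On log expression, calculate double − single A − single B + wild type. But your double may still contain B through leaky expression, hiding the very promoters you want. It is also the only group with kanamycin and a plasmid, so their effects enter the interaction inseparably.

First see whether it can live without the vector, since difficult construction does not establish lethality. Store a stock, propagate several cultures in plain LB with thousandfold daily dilutions for several days, and screen colonies at each transfer for kanamycin sensitivity. Check the earliest hits by PCR for both deletions, the backbone and an internal piece of B.

Compare parental, uncured and cured genomes. If another gene has changed, express its intact version in the cured strain, confirm expression and look for impaired growth. Check too whether disrupting it alone affects your candidate promoters. Then repeat RNA-seq and growth measurements on all four plasmid-free strains without kanamycin or arabinose, and rank those data.

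Experience with this is narrow. If the plasmid persists only in the mutant, or cured clones are very sick or require suppressors, measure residual B and treat the ranking as depletion-based.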